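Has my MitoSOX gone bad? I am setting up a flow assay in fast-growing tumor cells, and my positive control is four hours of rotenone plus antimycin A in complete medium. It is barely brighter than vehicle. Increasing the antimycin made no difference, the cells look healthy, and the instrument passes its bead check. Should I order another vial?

Try changing the treatment medium before replacing the dye. Glycolytic tumor cells can show very little response to hours of respiratory inhibition as long as they have glucose, possibly because it sustains their ATP and antioxidant defenses. The big increase tends to need both the drugs and glucose removal.

Wash the cells twice in warm PBS and switch to glucose-free medium with dialyzed serum and normal glutamine and cystine. Include 0.5 µM rotenone and 100 µM antimycin A, and see whether 1–10 µM antimycin is enough. After 4–6 hours, stain for 30 minutes with 5 µM MitoSOX, wash, and acquire right away. Avoid ordinary HBSS for staining because it contains glucose.

Add a viability stain, since some lines, especially those high in SLC7A11, die quickly without glucose and need less time. Experience with this approach is mixed, so run four tubes: vehicle and drugs with glucose, then vehicle and drugs without it. If only the last shifts strongly, your dye works and your line needs the withdrawal.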